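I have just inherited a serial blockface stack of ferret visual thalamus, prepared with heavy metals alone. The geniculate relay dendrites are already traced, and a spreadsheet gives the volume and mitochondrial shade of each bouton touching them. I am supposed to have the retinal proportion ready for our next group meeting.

Filtering for big and pale could sweep in F2 boutons, the dendritic terminals of interneurons, which can share both features. So I need the images. For each pale or doubtful bouton, whatever its volume, I will look for an incoming synapse and then for a parent dendrite bearing presynaptic sites. Either means interneuron, while an axon with consistently pale mitochondria supports retinal origin. Until then, my number is putative and possibly inflated. The mouse evidence is mixed and may not transfer, so I will blindly grade mitochondria in confirmed ferret F2 boutons.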